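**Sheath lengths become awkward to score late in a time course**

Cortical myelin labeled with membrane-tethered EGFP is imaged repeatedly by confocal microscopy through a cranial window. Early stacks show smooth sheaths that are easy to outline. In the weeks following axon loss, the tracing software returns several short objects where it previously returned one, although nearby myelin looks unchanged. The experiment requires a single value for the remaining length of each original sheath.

**Switch to two-photon excitation for the entire series, including baseline.** Use 920 nm, or 950 nm to leave a cerulean label unexcited. A 20×, 1.0 NA water objective with 1.5 µm z-spacing is suitable.

The separate objects may belong to a continuous sheath whose connecting membrane has become too dim for confocal detection. Totaling them probably inflates both loss and fragmentation. Good-looking neighbors, baseline normalization, and gaps that persist across visits cannot exclude this, since the fading arises specifically in affected sheaths.

**Then work through these steps.**

1. Run a pilot on sheaths whose axons have already disappeared. Select power, averaging, and a detection threshold that lift the faint connections above background.
2. Select sheaths approximately parallel to the pia. Store their baseline outlines and register them to later stacks using surrounding structures.
3. Trace on projections about eight slices thick. At every apparent interruption, raise the contrast and step through the original slices.
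4. Score bright portions and dim connections as a single sheath. Take off only length lost from the ends and signal-free gaps greater than about 1.5 µm. This limit is a working convention.
5. Calculate percent remaining as 100 × current length / baseline length.
6. If spectral confocal reflectance is available, assess compaction separately. Combine the 448, 488, 552, and 638 nm reflections and divide reflective length by EGFP length. Reflectance can decline within a day without the membrane disappearing.

**Verify the cause.** The evidence is qualitative, comes from different microscopes, and gives no size for the error. Record the same healthy and degenerating sheaths in both modes during one session. A confocal deficit found only in the degenerating group estimates the bias, although two-photon imaging may not capture everything either.

**If you cannot switch, report likely lower bounds.** These can still establish that myelin outlives its axon.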